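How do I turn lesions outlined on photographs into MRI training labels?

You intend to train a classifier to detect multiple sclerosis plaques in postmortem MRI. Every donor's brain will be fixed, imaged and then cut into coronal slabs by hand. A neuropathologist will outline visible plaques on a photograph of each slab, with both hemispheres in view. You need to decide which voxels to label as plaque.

Transfer the outlines through a registration that can bend out of the slab's plane. A hand-cut face generally corresponds to a curved sheet of the MRI. An affine fit or a 2D warp keeps that sheet flat, so a plaque's label can land in front of or behind the lesion.

1. Delete the background, mask damaged tissue, convert to grayscale and downsample to the MRI's resolution.
2. Set a bounded, gradient-free optimizer to minimize the summed Euclidean distance between eight-neighbor modality independent neighborhood descriptors (MIND). These are more robust here than normalized mutual information.
3. Choose a starting pose manually. Search rigid poses from coarse to fine, covering 20 mm of depth and a 30° range around each axis.
4. Fit a 3D affine transformation.
5. Fit in-plane shifts at about 32 evenly spaced control points.
6. Refit with in-plane and through-plane shifts free together. This is the step that follows the curve. Depth shifts sometimes reach 6.5 mm, so allow room beyond that.
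7. After every stage, draw the photograph's gray-white boundary over the resampled MRI and inspect each side and the midline. Check the Jacobian for implausible stretching.

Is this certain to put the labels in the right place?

No. Real slabs align visibly better, but the roughly tenfold error reduction expected on smoothly curved simulated slices is not something to count on in tissue. A bilateral fit typically looks almost perfect, yet it can leave local mismatches when the interhemispheric fissure has closed relative to the scan.

If you see mismatches, register once with each hemisphere's 3D mask, combine the transformations with smooth weights, and inspect again, especially around the corpus callosum and cingulate. This fallback rests on very little evidence, assessed by eye. If it doesn't help, review the starting pose and displacement bounds.

Export labels from the bilateral fit when both sides and the midline agree. Otherwise, split, blend and recheck before exporting.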